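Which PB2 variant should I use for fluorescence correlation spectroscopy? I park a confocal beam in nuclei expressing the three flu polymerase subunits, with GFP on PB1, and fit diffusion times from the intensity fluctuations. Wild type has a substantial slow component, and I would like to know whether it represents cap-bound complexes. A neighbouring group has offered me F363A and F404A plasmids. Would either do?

Start with F404A, but validate it. Like photobleaching, your instrument reports slowing without revealing which contact causes it.

F363A is tempting because you can expect around four times the overall mobility. However, its normally assembled trimers associate poorly with RNA polymerase II (Pol II). A shrinking slow component could thus reflect lost Pol II contact, although that may not be the whole explanation.

F404A holds on to Pol II and moves like wild type. The catch is that groups get conflicting answers about its cap-dependent activity, and a mutant that still binds caps tests nothing.

With wild type alongside, do a cap-analogue bead binding assay and a cap-dependent transcription assay. Both activities should be gone. Next, capture tagged PB1 and probe for PA, PB2 and the cell's own serine-5-phosphorylated Pol II. Pol II per captured complex should stay normal across repeats.

If F404A fails, try H357A/E361A with the same checks, since its Pol II binding is untested. If a validated mutant keeps the slow component, cap binding is probably not its main cause.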